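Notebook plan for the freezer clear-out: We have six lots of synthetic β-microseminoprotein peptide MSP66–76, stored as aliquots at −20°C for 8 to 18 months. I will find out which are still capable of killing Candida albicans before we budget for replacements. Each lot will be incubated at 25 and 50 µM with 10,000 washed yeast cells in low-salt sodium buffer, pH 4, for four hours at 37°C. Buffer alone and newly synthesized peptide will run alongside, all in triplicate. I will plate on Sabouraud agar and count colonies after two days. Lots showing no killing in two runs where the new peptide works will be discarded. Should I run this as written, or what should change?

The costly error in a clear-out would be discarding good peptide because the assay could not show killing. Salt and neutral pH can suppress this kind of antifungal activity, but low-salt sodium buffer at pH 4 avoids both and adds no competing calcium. During months of storage, however, each peptide sits with whatever trace ions came from its synthesis, solvent and tube, and anything it binds travels with it into the assay. If calcium can interfere, could an old aliquot bring its own? With peptide at only 25 to 50 µM, little would be needed. Omitting calcium from the buffer would not necessarily strip it off, and newly made peptide has a different history, so its success would not exclude this. A chelator would test the idea.

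That makes masking conceivable, but whether it really occurs is something only trial could establish. Stored β-microseminoprotein peptides do tend to lose activity at −20°C and recover it with EDTA. Trace calcium remains the probable explanation, and the extent of recovery is poorly defined. EDTA can also inhibit fungi, so killing must exceed what it causes alone.

As written, the plan risks condemning usable stock. Before discarding any inactive lot, retest it with equimolar EDTA against an EDTA-only control. Retain those that recover, marked as needing EDTA, and budget to replace those that fail this test twice.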